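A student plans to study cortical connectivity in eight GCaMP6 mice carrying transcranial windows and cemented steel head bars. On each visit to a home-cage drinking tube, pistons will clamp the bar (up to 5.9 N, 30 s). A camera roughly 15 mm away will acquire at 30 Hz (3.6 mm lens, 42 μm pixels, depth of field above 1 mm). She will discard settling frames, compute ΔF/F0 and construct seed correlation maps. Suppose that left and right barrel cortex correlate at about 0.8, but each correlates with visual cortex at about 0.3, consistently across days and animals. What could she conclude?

A seed map shows how closely each pixel's fluorescence follows that of a chosen region. With GCaMP6, those fluctuations mainly track population calcium activity, with a smaller contribution from blood absorption. A correlation of 0.8 corresponds to about 64% shared variance, whereas 0.3 corresponds to about 9%, so the contrast is large.

In an awake, automatically clamped mouse, it is natural to ask whether movement could create the correlations. The brain would have to shift appreciably relative to the regions measured, or move out of focus. A cemented steel bar held with several newtons should limit residual movement to roughly tens of micrometres, about a pixel, while barrel and visual areas each span a millimetre or more. Axial movement of that size is tiny beside a depth of field above 1 mm, and the settling frames are discarded. Movement would also show up mainly along vessels and window edges, rather than selecting matching functional areas in eight mice across days. It is not a credible explanation for this pattern.

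The result also fits the anatomy, since the barrel fields are linked through the corpus callosum and receive related input during whisking, although correlation does not distinguish those routes.

She can conclude that left and right barrel cortex show strong, reproducible functional connectivity in awake mice, and are much more tightly coupled to each other than either is to visual cortex.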